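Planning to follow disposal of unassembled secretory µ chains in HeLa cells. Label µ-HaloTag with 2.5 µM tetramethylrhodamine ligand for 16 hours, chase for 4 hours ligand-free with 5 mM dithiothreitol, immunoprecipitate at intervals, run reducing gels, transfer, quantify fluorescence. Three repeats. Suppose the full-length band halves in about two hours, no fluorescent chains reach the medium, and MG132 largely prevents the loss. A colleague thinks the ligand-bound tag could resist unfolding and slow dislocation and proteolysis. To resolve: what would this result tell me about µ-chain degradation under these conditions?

The fluorescent band tracks full-length chains that bound ligand during labelling. The linkage is covalent and survives reduction and electrophoresis, so loss of signal means that chains were cleaved, secreted or no longer recovered. The empty medium argues against secretion. Movement into an insoluble pool is possible, but it would have to be largely prevented by MG132 to explain the result, whereas proteasome inhibition generally favours aggregation. Degradation is much the simpler reading.

The colleague's concern has a real basis, since ligand binding can stabilise a domain, and very stable domains can impede dislocation or proteolysis. A serious block, however, would leave persistent full-length protein or a fluorescent remnant near the tag's size of about 33 kDa. Here half of the full-length material disappears in two hours, an ordinary pace for ER-associated degradation. The tag could still slow the process modestly, but that would not undo the evidence for disposal. A remnant could escape an anti-µ precipitation, so total lysate is the place to look if the tag's own fate matters.

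Dithiothreitol at 5 mM reduces disulfides, induces ER stress and dampens translation. It may well make µ chains easier to dislocate, so the rate should not be transferred to untreated cells, but it is part of the conditions being asked about. The lower translation also limits labelling of new chains by residual ligand during the chase.

The result would show that labelled µ-HaloTag is degraded by a largely proteasome-dependent route, consistent with ER-associated degradation, with a half-life of about two hours under reducing conditions. The ligand-bound tag evidently does not prevent that disposal. A comparison with untagged µ is needed only to claim that the native chain has the same half-life.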